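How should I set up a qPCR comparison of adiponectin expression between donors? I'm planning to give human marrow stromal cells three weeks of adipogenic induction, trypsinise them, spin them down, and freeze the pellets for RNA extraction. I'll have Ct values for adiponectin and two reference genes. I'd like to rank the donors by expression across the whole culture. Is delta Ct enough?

Fix the harvest first, because delta Ct cannot restore discarded cells. Human marrow stromal cultures yield floating adipocytes, so freezing only pellets throws away cells expressing your target and could distort the ranking. Don't switch to skimming alone either, since cultured adipocytes pellet in some preparations.

For each donor, spin a small sample and look for nucleated, lipid-rich cells at the surface, in the supernatant and in the pellet. Check counts and sizes against well-mixed, unspun suspension. For whole-culture expression, harvest and wash the floating cells, then lyse them together with the pellet.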